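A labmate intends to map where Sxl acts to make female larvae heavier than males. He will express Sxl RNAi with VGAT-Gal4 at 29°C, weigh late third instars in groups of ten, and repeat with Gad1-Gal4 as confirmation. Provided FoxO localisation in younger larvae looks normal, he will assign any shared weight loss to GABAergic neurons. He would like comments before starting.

That conclusion would mistake two different populations for one cell type. Each driver overlaps GABA staining incompletely, and VGAT-Gal4, unlike Gad1-Gal4, reaches the insulin-producing cells (IPCs), which need Sxl to promote female growth. FoxO can look normal despite their involvement.

He should test IPCs with Ilp2-Gal4, then try blocking VGAT-Gal4 in them with Ilp2-lexA::VP16 and lexAOP-Gal80, since they may explain part of its effect. With Sxl staining confirming protection, females heavier than no-LexA controls would implicate IPCs. I recommend adding these crosses and reserving "GABAergic" for an effect mapped to the GABA-positive subset.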